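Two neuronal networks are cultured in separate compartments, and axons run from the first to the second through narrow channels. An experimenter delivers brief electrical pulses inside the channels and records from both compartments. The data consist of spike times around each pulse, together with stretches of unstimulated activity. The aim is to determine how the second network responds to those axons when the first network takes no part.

A hasty experiment would put tetrodotoxin upstream, see downstream responses collapse, and wrongly conclude that they required the upstream network. The drug may simply have disabled the stimulated axons, despite counterflow and normal downstream spontaneous firing.

Each pulse sends spikes both ways. Forward spikes need only conduction to arrive, whereas backward spikes need upstream synapses to recruit a contaminating burst. It follows that you should block those synapses and preserve conduction.

Record an evoked baseline, then add CPP and CNQX upstream at 50 µM each. Keep the downstream fluid about 2 mm higher, which supplies roughly 20 Pa against leakage. Discard 20 minutes, repeat the stimulation, and count spikes per electrode 10–300 ms after each pulse, comparing with a sham exchange.

Upstream responses should disappear, apart from directly evoked spikes and intrinsic firing, while downstream responses persist. Fading downstream responses call for a check on antagonist leakage. Confirm both outcomes in your own device, because the evidence is narrow and the reasoning assumes that glutamate drives the upstream network.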